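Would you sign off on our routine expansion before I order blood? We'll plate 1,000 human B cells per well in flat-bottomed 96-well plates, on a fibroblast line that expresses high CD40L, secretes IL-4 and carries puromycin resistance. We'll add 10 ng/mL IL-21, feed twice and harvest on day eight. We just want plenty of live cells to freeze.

Your feeder delivers two signals as a package, so you can't see what each contributes. Bundled stimuli can oppose each other, and the cost goes unnoticed because neither is ever supplied separately.

The package here is CD40L plus IL-4. In IL-21 cultures, a mere 1 ng/mL of IL-4 can impair survival and expansion, more severely when CD40L is high, although the reason isn't established. With secreting feeders, expect something like half the cells you could otherwise freeze.

I'd change the line before ordering. Use CD40L fibroblasts that make no IL-4, with your 10 ng/mL IL-21 as the only cytokine. High expression is then fine. Bring IL-4 back only for IgE, on about 4,000 low-expressing feeders per well. Clones differ, so keep a few wells of the present line in the first run and compare live counts at harvest.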